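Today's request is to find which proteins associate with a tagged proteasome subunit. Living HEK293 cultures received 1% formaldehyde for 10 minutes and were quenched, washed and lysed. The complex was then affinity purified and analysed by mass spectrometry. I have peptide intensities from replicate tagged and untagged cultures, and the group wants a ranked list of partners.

Most people would begin by comparing tagged and untagged pull-downs for enrichment. Before doing that, I want to think about the dose. Adding 1% formaldehyde to purified protein in solution can aggregate it and disrupt assemblies within 10 minutes. Had the proteasomes been isolated first, I would ask for a new preparation linked with about 1 mM BS³, an NHS ester that generally preserves overall shape.

Here the reagent went onto living cells and was quenched and washed away before lysis. Cells tolerate this routine treatment, probably because crowding restrains their proteins. The limits for purified samples do not apply, so the ordinary analysis is right.

I will filter identifications at a 1% false discovery rate, summarise peptides into protein intensities, log-transform them and check that replicates agree. Then I will test for enrichment over the untagged cultures, correct for multiple testing and rank the hits. Other proteasome subunits should appear near the top. I will describe the rest as associated proteins, since a pull-down does not establish direct contact.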